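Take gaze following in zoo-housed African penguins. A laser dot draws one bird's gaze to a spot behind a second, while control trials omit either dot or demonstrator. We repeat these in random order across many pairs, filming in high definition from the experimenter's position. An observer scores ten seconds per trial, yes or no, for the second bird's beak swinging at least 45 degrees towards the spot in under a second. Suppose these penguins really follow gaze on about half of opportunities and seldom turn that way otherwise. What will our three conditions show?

The first thing I would check is whether the second bird could see the dot for itself, since penguins have a wide field of view. That could imitate gaze following, but your dot-without-demonstrator condition measures it directly. To erase the contrast, the dot alone would have to turn birds on something approaching half of trials, and you have supposed that they seldom turn that way otherwise. The demonstrator-without-dot condition likewise covers turns prompted by a neighbour or by the experimenter's presence.

The other question is whether your scoring would miss real looks. With eyes towards the sides of its head, a penguin can inspect something without pointing its beak at it, and a single camera foreshortens some angles. However, the spot is behind the bird, so a good view will usually require a substantial turn, and birds typically reorient their heads in quick movements that fit comfortably within a second. A swing of 45 degrees by a long beak is easy to see in high definition, and ten seconds leaves ample time to respond. You may lose some small or slow turns, but most responses would have to be of that kind to hide the effect, which seems unlikely.

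I would therefore expect the conditions to separate clearly. With both dot and demonstrator, you should score a turn on roughly half of the trials in which the demonstrator actually looks, perhaps a little fewer because of the strict criterion. The dot-only and demonstrator-only conditions should both be low, near the occasional background rate, although they need not be identical or zero. That pattern would support the reading that the second bird is responding to the first bird's gaze.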